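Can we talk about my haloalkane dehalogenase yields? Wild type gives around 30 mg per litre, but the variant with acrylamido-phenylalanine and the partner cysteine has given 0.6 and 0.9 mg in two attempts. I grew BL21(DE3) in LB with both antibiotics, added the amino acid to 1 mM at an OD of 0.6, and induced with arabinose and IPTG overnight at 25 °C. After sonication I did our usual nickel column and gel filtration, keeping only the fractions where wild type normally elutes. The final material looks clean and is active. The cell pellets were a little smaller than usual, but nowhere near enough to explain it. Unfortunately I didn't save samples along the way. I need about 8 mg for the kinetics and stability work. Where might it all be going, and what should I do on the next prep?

I suspect weak amber suppression, compounded by discarding crosslinked oligomers at gel filtration. Check your old chromatograms for earlier peaks, then grow 50 mL cultures with and without amino acid. Run whole cells, lysis pellet, flow-through and eluate on a reducing gel.

- Little full-length protein suggests poor suppression. Try 2 mM amino acid, added with arabinose at OD 0.3, then IPTG at 0.6.
- A ladder means molecules are stapling to each other, which His tagging with nickel purification may encourage. Compare an untagged version purified by ion exchange, then stapled overnight at pH 8.5. If you stay with nickel, lower the IPTG, use more resin, and elute and dilute promptly.
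- Protein in the pellet suggests misfolding, so express at 18 °C.

Scale up the best condition in TB, keeping every fraction. At 3 mg per litre, three litres covers you. If yields stay low, move the amber site or grow 10 to 14 litres.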